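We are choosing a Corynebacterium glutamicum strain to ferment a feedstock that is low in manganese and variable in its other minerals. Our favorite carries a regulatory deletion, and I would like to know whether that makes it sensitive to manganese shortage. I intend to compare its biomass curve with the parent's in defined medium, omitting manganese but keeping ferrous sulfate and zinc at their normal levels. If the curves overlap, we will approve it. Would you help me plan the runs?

Overlapping curves would show only that the strain copes while iron is supplied, and your feedstock may not always supply it. In Staphylococcus aureus, the manganese-sensitive ΔrsaC mutant grows poorly without manganese, iron and zinc, but as little as 1 µM iron brings it back to wild-type growth. I would not predict your strain's behavior from that, though it is good reason for a few extra flasks.

First, prepare your medium without those three metals. Treat it with Chelex, then restore magnesium, calcium and any other required metals that the resin removes. Preculture both strains overnight in this base, and confirm that the parent grows well enough for a comparison.

Next, dilute each 1:100 into five media: the base, the base with 1 µM manganese, the base with 1 µM iron, the base with 1 µM zinc, and the dropout you proposed. Judge the deletion strain against its parent within each medium.

If manganese rescues a defect that also narrows with iron or your proposed dropout, do the remaining tests without iron. Continue to treat the strain as potentially manganese-sensitive, however well iron rescues it. If the defect remains in your dropout, that medium will serve for this strain, although any replacement strain needs its own iron-free test.

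Then establish whether a defect is specific to manganese, since the base lacks several metals. You can restrict metals with calprotectin and ask whether removing the manganese importers worsens the defect, using the importer-deficient parent as the reference. Stay in defined medium, because rich broth can make the difference disappear. Back this up by looking for a stronger manganese-starvation reporter signal. Do not clear the strain on normal cellular manganese content, which a sensitive mutant can still have.

Hold approval for now, and pass the strain on this criterion if it keeps pace with its parent both with and without iron.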